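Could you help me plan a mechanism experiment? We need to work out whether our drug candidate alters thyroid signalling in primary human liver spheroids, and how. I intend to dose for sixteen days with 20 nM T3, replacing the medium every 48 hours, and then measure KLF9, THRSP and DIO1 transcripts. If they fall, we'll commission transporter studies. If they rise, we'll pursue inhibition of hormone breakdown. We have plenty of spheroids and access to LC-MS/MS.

Save the medium, and don't choose the follow-up from the direction of expression. In brain organoids fed high T3 periodically for weeks, the uptake inhibitor silychristin raises target transcripts just as the deiodinase inhibitor iopanoic acid does. Treated cultures might retain hormone that controls use up between feeds. Your compound in liver could go either way, so a rise would not exclude blocked uptake.

1. Using one donor and equal amounts of tissue, set up vehicle, candidate alone, T3 alone and T3 plus candidate. Add reference arms of T3 with 100 µM silychristin and T3 with 30 µM iopanoic acid. Start the compounds 24 hours before T3, then keep your intended schedule.

2. Incubate matching media without spheroids to account for hormone lost to plastic or decay.

3. Collect medium 48 hours after the first T3 feed and after the final full change. Quantify T3 and calculate loss as 1 − (spheroid-well T3/cell-free T3). This is the essential measurement.

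4. Measure viability and your transcripts in the same cultures. Reject doses that damage the tissue, since dying cells consume less hormone. If healthy spheroids remove less T3 with the candidate, score it as inhibitory even when transcripts are unchanged or higher.

5. Quantify 3,3′-T2 and 3′-T1 in the final medium and calculate T2/(T2 + T1). Brain organoids give about 40% with T3 alone or silychristin and over 90% with iopanoic acid. Liver handles T3 differently, including by conjugation, so rely on your own reference arms.

6. Treat the resulting pattern as a working hypothesis. Reduced loss with an unchanged T2 fraction would suggest transport, while a high fraction would suggest deiodination. If the references fail to separate, test both mechanisms directly.

Provided they do separate, commission transporter studies if the candidate slows T3 loss and resembles silychristin, and deiodinase assays if it resembles iopanoic acid.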